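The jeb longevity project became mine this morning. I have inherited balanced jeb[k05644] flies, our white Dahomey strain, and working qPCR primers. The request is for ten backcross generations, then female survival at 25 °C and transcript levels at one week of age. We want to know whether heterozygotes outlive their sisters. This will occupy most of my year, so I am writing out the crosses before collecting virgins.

The usual routine is to take the best-coloured virgins and check homozygous lethality afterwards, but here that favours the wrong flies. The jeb insertion gives orange eyes, masked by a red second insertion until recombination separates them. Both are lethal when homozygous, so the check would falsely reassure me.

I will therefore inspect same-aged females every generation and set up each shade separately as soon as it appears. I expect orange to be right, though that is a fact about this stock only, and I will verify it. Once founders have larvae, each gets three PCRs: the transposon–jeb junction, an internal transposon fragment, and a genomic control. The balanced stock and white Dahomey go on the same gel. A junction-positive red fly could hold both elements, so I will finish only when carriers give one shade and pass a repeat PCR.

For expression, I should be ready to detect a drop of roughly a quarter. An increase would send me straight back to genotyping, because the red-only line can overexpress jeb. I will age that line too, alongside the verified heterozygotes and their wild-type sisters.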